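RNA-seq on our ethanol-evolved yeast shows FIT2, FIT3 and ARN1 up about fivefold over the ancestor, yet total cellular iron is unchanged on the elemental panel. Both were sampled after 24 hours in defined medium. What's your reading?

The Aft1/Aft2 iron regulon looks switched on. It responds to mitochondrial iron-sulfur cluster supply, so unchanged total iron is no contradiction.

My first suspect is timing. By 24 hours the strains may be at different stages of the diauxic shift, which itself induces these genes. Next come impaired cluster synthesis, including petites, which ethanol encourages, and an evolved change in iron uptake, regulation or vacuolar storage.

Check your reads for FET3, FTR1 and CTH2 rising and LEU1 falling, and use HXK1 and HSP12 to compare growth stage. Look at molybdenum if your panel includes it, since poor iron uptake or copper supply can raise it while total iron stays normal. It's only a hint, and petites can raise it too. Streak on glycerol to exclude petites, then repeat qPCR at matched mid log density, with and without 100 µM iron.

A difference that vanishes in log phase suggests timing. Suppression only with iron suggests poor availability, while persistence justifies sequencing AFT1 and the cluster assembly genes.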